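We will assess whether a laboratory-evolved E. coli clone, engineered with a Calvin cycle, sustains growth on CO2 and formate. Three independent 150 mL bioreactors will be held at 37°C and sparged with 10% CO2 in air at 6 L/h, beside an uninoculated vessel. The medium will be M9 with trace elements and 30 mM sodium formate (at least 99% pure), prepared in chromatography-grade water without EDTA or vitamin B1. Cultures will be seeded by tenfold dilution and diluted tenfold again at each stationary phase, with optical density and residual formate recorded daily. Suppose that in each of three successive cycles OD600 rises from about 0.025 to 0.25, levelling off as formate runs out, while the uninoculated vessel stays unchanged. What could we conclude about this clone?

A carbon balance shows what any alternative food source would have to supply. An OD600 rise of 0.225 corresponds to roughly 80–100 mg of dry cells per litre, or about 40–50 mg of carbon per litre in each cycle. That is around 3 g of cells per mole of formate, a plausible yield when formate oxidation powers the Calvin cycle.

Organic contamination is the main alternative. The medium contains about 2 g/L sodium formate, so its impurities total at most 20 mg/L. Even if all were sugar-like and half their carbon became biomass, they would supply only about 4 mg/L, a tenth of the requirement. Much of the impurity is probably water or inorganic salt anyway. Chromatography-grade water, mineral salts and clean vessels should add far less, and EDTA and thiamine are absent. Air would have to deliver tens of milligrams of usable carbon per litre of culture in every cycle, which is implausible with an ordinary clean supply. The plateau at formate exhaustion further supports dependence on formate.

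Carryover and cellular reserves also fail as explanations. Three tenfold dilutions reduce the original material a thousandfold, yet the yield stays constant over roughly ten doublings. The unchanged uninoculated vessel argues against precipitation or abiotic formate loss.

Formate itself might contribute some biomass carbon, which optical density cannot distinguish from CO2-derived carbon. However, ordinary E. coli cannot grow by assimilating formate alone, so the engineered cycle is much the likeliest route, and a contribution from formate would still count as growth on these two substrates.

The clone can be concluded to sustain growth on CO2 and formate under these conditions, with no other substantial organic input. This is consistent with autotrophic growth using formate for energy. The stronger claim that essentially all biomass carbon comes from CO2 would require carbon-13 labelling.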